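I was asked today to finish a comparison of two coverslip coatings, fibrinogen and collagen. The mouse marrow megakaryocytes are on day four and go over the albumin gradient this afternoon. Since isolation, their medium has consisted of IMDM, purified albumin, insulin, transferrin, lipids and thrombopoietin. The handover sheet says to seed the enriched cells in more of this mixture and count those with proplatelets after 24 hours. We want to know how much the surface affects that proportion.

Is there any reason to change medium at seeding? There would be if these cells had matured in serum. In that case I would wash them straight off the gradient into serum-free DMEM, since more would then make proplatelets by tomorrow, seemingly by being held in G1. That works for marrow even without the hirudin it usually needs in serum. Reports from different labs do not all agree, so I would test it with paired wells before relying on it.

Reading the recipe again, though, I find no serum at any stage. Purified albumin is only one protein from it. The withdrawal step has nothing to remove, and I have no grounds to strip out the other supplements.

I will follow the sheet. Each preparation gets divided between the two coatings at equal density, in the same warm medium with the same thrombopoietin. Tomorrow I will score coded fields, express proplatelet-bearing cells as a percentage of all megakaryocytes, and note total numbers in case one surface retains more cells.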